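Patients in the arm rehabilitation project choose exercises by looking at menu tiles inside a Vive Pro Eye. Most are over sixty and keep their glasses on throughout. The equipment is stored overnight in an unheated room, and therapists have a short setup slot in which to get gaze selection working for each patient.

1. Power up early, since cold optics fog. Check that the eyewear and headset both remain mist-free on the patient.
2. Hold the lower rubber flaps folded away from the lenses whenever the headset goes on. Otherwise, frames can trap them over the tracker's illuminators, sometimes unnoticed by the patient.
3. Run calibration, repeating both checks if it fails. Success is usual, though these remedies lack controlled testing.
4. Have the patient select every tile, and enlarge troublesome ones, because glasses still make gaze estimates less accurate and less steady.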